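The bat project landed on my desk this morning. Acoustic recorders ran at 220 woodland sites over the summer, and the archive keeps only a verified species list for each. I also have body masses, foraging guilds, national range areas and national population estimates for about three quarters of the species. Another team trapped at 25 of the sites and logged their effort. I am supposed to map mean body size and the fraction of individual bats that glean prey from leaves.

My main decision is how much each listed species should count. I could manufacture a density by dividing national population by range area, but then a nationally numerous bat would dominate every wood where it was recorded, even if only one passed through. Ignoring numbers biases a mean only when local abundance covaries with the trait. If that link is weak, the manufactured densities bring plenty of error and correct almost nothing. I'll start with equal weights.

First, I'll assemble the summer lists, including the species with no population estimate, and convert masses to logarithms.

Second, for a site with S species, I'll calculate mean size as the sum of log masses divided by S. The gleaning fraction will be the number of gleaning species divided by S.

Third, I'll convert captures to counts per unit effort, n. Within each trapped site, I'll correlate log n with log mass for the species caught, and compare log n among guilds by analysis of variance. If small bats are consistently much commoner, my averages will run too high, and I need to know that.

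Fourth, I'll reserve well-separated trapping sites for validation. Their observed value is Σnt/Σn, with t equal to log mass, or to one for gleaners and zero otherwise. I'll regress my estimates on those values and report both R² and slope. Getting the number of species right would not show that the traits are right.

Fifth, I'll repeat the comparison with the population weights, restricting both versions to the same species. I'll switch only for a metric that validates better.

I should expect flattened contrasts, with the highest values underestimated. This approach has mostly been checked on winter birds with range maps, so it remains provisional for bat recordings. Traps also catch some species more readily than others, and I'll mention that alongside the validation.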